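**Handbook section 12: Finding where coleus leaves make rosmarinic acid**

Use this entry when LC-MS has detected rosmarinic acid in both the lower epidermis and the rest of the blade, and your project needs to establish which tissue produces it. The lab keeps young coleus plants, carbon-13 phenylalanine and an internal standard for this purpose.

1. **Feed label continuously through the petiole of a whole detached leaf.** Incubating separated layers seems cleaner, but peels can lose their product and look inactive. Lupin peels lose nearly all their alkaloids within hours. Coleus may differ, so compare unlabeled content before and after any tissue incubation.
2. Give control leaves unlabeled phenylalanine to establish background signals.
3. Sample at least three leaves each at 0, 6, 10, 18 and 24 hours, because later movement can hide the origin.
4. **Peel only at harvest.** Freeze both fractions immediately to stop losses. If peeling fails, use laser microdissection.
5. Measure labeled and unlabeled rosmarinic acid against tissue mass and the internal standard so that samples are comparable.
6. Find the early leader in both labeled amount and 100 × labeled / (labeled + unlabeled), since pool size affects percentages.
7. Measure labeled phenylalanine, because better supply can mimic greater synthesis.
8. Confirm by imaging or by rosmarinic acid synthase expression in fresh fractions, because feeding cannot rule out rapid import.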